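In embryonic zebrafish beta cells under eight hours of drug-induced electrical stress, adding the folate-cycle inhibitor methotrexate together with the stressor removes an effect that late addition reveals. Added for only the final hour, methotrexate lowers the NADPH/NADP+ plateau reached after an oxidant pulse, without detectably changing recovery half-time. Expect to miss that drop if you co-treat throughout or measure only half-time. Add methotrexate late and measure the plateau.

The likely reason is that stress enlarges the NADP+ pool through NAD kinase and recruits folate cycling to reduce it. Brief methotrexate would leave the extra NADP+ oxidised, whereas prolonged exposure would also inhibit the kinase, so the extra never forms. Compensation by other NADPH sources or a shifted baseline could also hide the deficit, so measure NADP(H) pools before crediting the kinase. Late addition works either way.

This workable assay uses a sensor whose anisotropy, r, falls as NADP+ rises.

1. Stress embryos with 20 µM glibenclamide for eight hours, using 10 to 15 per group.
2. Add 50 µM methotrexate or vehicle for the final hour, staggering fish to preserve both intervals.
3. Include unstressed controls and an unresponsive sensor variant, which should stay flat. As a positive control, block pyruvate cycling with 200 µM UK5099 for the final hour. Stress slows recovery, and UK5099 slows it further.
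4. Record five minutes of baseline, five minutes in 10 mM diamide and ten minutes of washout.
5. Fit each phase separately, without forcing recovery back to baseline. Report the plateau shift, r(20 min) − r(5 min), and the time to half of each fish's own recovery.
6. Confirm that the diamide drop has similar depth and speed across groups. Compare absolute baselines too, because subtraction hides resting differences.

The timing effect holds in embryos five days post-fertilisation expressing cytosolic Apollo-NADP+ under microfluidic perfusion. In unstressed embryos, expect one-hour methotrexate to change neither readout detectably. Stressed rat INS1E cells likely also draw on folate cycling at high glucose when pyruvate cycling is blocked. Co-treatment is still right when you want to know what sustained methotrexate exposure does.

If you change the cell type, stressor or stress duration, first run vehicle, final-hour and continuous methotrexate side by side, starting with eight hours of stress because adaptation may need that long. If neither schedule lowers the plateau, confirm stress and drug delivery, then try the folate-cycle inhibitor LY345899.

By default, keep the full eight-hour stress, add methotrexate for the final hour, and report both plateau and half-time.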